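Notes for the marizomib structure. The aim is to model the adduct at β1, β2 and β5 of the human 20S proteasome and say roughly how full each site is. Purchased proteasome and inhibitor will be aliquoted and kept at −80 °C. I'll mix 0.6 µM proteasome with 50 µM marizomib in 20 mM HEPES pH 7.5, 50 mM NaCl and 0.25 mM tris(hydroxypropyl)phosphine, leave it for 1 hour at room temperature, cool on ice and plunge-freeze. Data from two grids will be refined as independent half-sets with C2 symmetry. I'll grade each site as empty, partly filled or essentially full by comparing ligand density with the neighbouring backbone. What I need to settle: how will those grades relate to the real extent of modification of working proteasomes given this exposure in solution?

Cryo-EM density averages over particles, so ligand strength relative to backbone roughly tracks the fraction of sites modified. Marizomib acylates Thr1 and then cyclizes into an effectively irreversible adduct, which will survive cooling and freezing. Free drug hydrolyses in buffer, but 50 µM against 3.6 µM sites is about a 14-fold excess, and binding should outrun that loss even at the slower β1. C2 averaging merges equivalent sites, preserving their mean occupancy.

The grades should therefore reflect modification in solution at this coarse level, with β5, β2 and β1 all expected to be essentially full. I'll judge from the adduct's rigid core, since mobile substituents can look weak even at full occupancy.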